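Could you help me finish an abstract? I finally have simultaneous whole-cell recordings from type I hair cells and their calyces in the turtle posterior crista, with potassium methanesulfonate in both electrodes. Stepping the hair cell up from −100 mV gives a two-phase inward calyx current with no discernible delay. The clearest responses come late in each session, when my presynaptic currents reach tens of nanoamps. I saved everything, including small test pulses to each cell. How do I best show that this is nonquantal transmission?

Start by establishing that you still had a hair cell during those late sweeps. An electrode that has come unsealed can pass tens of nanoamps, delivering enough K+ to generate both calyx phases. Tight timing cannot distinguish that from transmission.

First, lay out the presynaptic traces chronologically with leak subtraction off. Calculate holding voltage over holding current. A fall from above roughly 100 MΩ toward 10 MΩ signals failure.

Next, require membrane charging transients on ±10 mV pulses around −100 mV, plus voltage-dependent activation and tails on larger steps. An offset-corrected current-voltage plot running straight through the origin disqualifies the block. Trust these shapes above all, because healthy cells also pass large currents.

Then inspect the calyx. Mirror-image on and off jumps point to ejected K+, as does a slow time constant within about 10% of its own +10 mV relaxation.

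Write the abstract from blocks that pass, even if they look less impressive. These rough thresholds come from young mice, so compare them against your own clearly intact turtle recordings.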